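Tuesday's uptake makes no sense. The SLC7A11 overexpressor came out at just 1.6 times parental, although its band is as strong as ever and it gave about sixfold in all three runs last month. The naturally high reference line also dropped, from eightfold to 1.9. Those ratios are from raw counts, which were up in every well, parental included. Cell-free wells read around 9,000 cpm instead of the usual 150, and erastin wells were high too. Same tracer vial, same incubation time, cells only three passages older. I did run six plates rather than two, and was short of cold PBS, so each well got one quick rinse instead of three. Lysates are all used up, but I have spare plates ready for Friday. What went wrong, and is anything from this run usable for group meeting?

The single rinse almost certainly left tracer behind. Your cell-free wells rose 60-fold, and adding counts to every well pushes ratios towards one. A background about seven times the true parental signal would turn sixfold into 1.6 and eightfold into 1.9, so one artefact explains both and your cells are probably fine.

For group meeting, subtract each plate's cell-free counts and plot individual wells. If both high lines clear the scatter, you can show the ranking, but I wouldn't quote corrected ratios because parental is too small relative to that background. Present last month's three runs as the result and Tuesday as a wash failure.

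For Friday:

- Chill enough PBS for three full rinses per well, plus half again, and aspirate completely each time.
- Run two plates at a time, staggering starts so that uptake and wash times match.
- Put cell-free, parental and erastin wells on every plate.
- Keep some lysate for protein normalisation and recounting.

Beforehand, add tracer to a few empty wells and compare one rinse with three. A fall from thousands to about 150 cpm confirms the cause without using cells. If counts stay high, count scintillant and lysis buffer alone for contamination, then try fresh tracer mix in case it has precipitated.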